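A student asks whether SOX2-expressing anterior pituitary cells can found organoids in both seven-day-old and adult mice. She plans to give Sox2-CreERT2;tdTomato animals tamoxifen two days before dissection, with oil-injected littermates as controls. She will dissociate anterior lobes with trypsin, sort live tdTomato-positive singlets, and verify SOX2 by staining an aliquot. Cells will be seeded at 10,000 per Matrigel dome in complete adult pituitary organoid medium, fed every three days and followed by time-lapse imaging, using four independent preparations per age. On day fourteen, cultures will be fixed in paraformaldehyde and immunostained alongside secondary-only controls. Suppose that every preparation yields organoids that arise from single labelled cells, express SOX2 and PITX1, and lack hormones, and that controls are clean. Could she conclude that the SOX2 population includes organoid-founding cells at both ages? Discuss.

The claim rests on whether a red cell that founds an organoid was really a SOX2-expressing cell in the gland. Because tdTomato is permanent, it also marks descendants that have since switched SOX2 off, particularly in the rapidly growing neonatal pituitary. Two days leaves limited time for that drift, however, and staining the sorted aliquot checks it directly. It would be strained to attribute every organoid in every preparation to rare cells that lost SOX2 and then regained it. Residual tamoxifen could not recruit new founders through labelling in culture, since the cells were already red when sorted, and the oil controls address leaky recombination.

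Some SOX2 cells will never reach the dome. Recombination is incomplete, trypsin and sorting kill cells, and adult medium may suit neonatal cells less well. These losses could differ with age and would complicate a comparison of founding efficiency. She is only asking whether founders exist at each age, though, and missing some cannot undo a positive result.

Once seeded, 10,000 cells per dome could aggregate into structures that resemble clonal organoids, or an unlabelled contaminant could grow. Singlet sorting alone would not exclude this, but time-lapse evidence of origin from single labelled cells does. Neighbours may supply helpful factors without changing which cell was the founder. At the endpoint, PITX1 with SOX2 supports pituitary progenitor identity and argues against stray posterior lobe or connective tissue cells. The absence of hormones is expected in expansion medium, and would only be a concern if she were claiming differentiation capacity. Clean secondary-only controls make background fluorescence an unlikely explanation for the staining.

I would tell her to go ahead as planned. Given the stated results, the risk of misidentifying the founders is small, and I am confident she could conclude that the SOX2 population includes organoid-founding cells at both ages under these culture conditions. That conclusion does not require equal frequencies, multipotency or lasting self-renewal.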